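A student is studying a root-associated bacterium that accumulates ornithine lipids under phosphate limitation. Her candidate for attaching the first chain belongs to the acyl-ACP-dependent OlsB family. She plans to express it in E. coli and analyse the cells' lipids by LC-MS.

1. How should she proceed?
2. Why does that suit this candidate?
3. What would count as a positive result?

1. She should screen in living cells as planned, alongside an empty-vector culture.
2. OlsB enzymes draw on acyl-ACP, which growing E. coli supplies, so they usually work there. Misleading blanks are a concern with GH3-like adenylating enzymes, which use free fatty acids. Those are screened first in lysate with ATP, Mg²⁺, amino acid and detergent-dispersed acids, both plain and hydroxylated. Her candidate's acyl donor makes that unnecessary.
3. She should find N-(3-hydroxyacyl) ornithine, possibly with some diacylated lipid, in the expression strain and not in the control.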